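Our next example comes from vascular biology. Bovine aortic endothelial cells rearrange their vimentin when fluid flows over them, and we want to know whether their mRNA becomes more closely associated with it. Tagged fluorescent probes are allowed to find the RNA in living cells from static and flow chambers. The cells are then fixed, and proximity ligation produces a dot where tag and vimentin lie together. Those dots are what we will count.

Which bottle do you fix with? Most RNA workers pick paraformaldehyde, see beautiful filaments, and feel reassured. Yet equally beautiful preparations can give different dot counts. For vimentin, 1% paraformaldehyde tends to miss contacts that methanol and acetone reveal, and a stabilizing buffer does not rescue it. Nor do the solvents detectably reduce the signal from probes that bound in life. So let the protein choose.

Allow 15 minutes of recovery in medium after probe delivery, then use cold methanol for 10 minutes and cold acetone for 2. Wash, run the assay with titrated antibodies, and score dots per unit probe volume throughout each cell.

This advice has a slim basis and may not carry over to soluble proteins or probes added after fixation. For endothelium, try both fixatives on roughly 30 cells each, twice, and judge them by the dots themselves. Untagged probes and vimentin disruption should each leave almost none. Confirm that probe volume and filaments survive, then use the fixative with more specific signal for both chambers.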